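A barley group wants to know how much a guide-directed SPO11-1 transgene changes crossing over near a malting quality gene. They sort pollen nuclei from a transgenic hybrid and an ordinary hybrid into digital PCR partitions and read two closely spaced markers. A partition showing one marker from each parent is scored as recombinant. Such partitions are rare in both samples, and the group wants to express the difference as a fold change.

A simple quotient would understate any real change, because imperfect allele calls make some parental nuclei look recombinant.

Let the true frequencies be t and c, and the false-call frequency be b. When all are small, the observed rates per genotyped nucleus are T ≈ t + b and C ≈ c + b. Their quotient approaches one as b grows. Over short intervals b can equal c, in which case a true doubling appears as 1.5-fold.

Recovering t/c requires a sample whose true frequency is zero. Pollen mixed from the two inbred parents provides it, so its observed rate B estimates b. Hence:

F = (T − B)/(C − B).

This assumes a shared background, so run all three samples together and reject probes with poor allele separation. Load 1,000–2,000 nuclei per 26,000-partition well, provisionally expecting a fifth to yield genotypes.

A rate based on k calls among n nuclei has variance v ≈ k/n². Propagating all three gives:

Var(F) ≈ [v(T) + F²v(C) + (F − 1)²v(B)]/(C − B)².

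Report F, its uncertainty and T/C. If C is indistinguishable from B, the fold change is unresolved.

Attributing F to the transgene takes three further steps:

1. Show that it restores fertility to homozygous spo11-1 mutants, against dCas9 alone, and remains intact in anthers. Prefer genomic sequence with its introns, since a cDNA fusion can fail in rice, although barley must be tested separately.
2. Examine many events for full-length protein, accumulation of every guide and target occupancy by ChIP-qPCR. Occupancy by itself does not establish activity.
3. Remeasure descendants heterozygous across the interval, including fusion carriers lacking guides, and verify c in F2 plants at two meioses apiece.

Stimulation is weakly supported and has not been consistent between laboratories, so use these checks to learn whether it occurs in your barley.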